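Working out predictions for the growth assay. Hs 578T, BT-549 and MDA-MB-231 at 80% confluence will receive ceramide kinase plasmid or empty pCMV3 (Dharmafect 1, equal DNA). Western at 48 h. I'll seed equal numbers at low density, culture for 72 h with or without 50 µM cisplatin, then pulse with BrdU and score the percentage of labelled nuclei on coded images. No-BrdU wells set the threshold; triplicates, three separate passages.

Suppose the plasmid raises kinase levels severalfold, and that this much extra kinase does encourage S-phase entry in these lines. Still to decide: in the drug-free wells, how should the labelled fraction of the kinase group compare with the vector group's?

I picture a cell taking up plasmid in an already crowded dish. It endures some lipid stress, as its vector counterpart does, divides perhaps once, and accumulates kinase. Then it is trypsinised, lands with room around it, and spends several hours spreading before cycling again.

Could it be crowded or starved by the pulse, hiding any advantage? With doubling times of roughly one to two days, it gets about two or three divisions at most. From a sparse start, it should still have space and nutrients.

Does it still have extra kinase? If I reseed at 48 h, the pulse comes five days after transfection, and each division has diluted the plasmid. To erase the effect, kinase would need to be near baseline before the cell's latest commitment to S phase. Starting from a severalfold excess, concentrated in the transfected cells, so few divisions should leave some surplus. I expect a narrower gap than at peak expression, and a lysate taken at the pulse would show how much remains.

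In the drug-free wells, I therefore predict a higher BrdU-labelled fraction in the kinase group than in the vector group for all three lines, although the increase should be much smaller than the severalfold change on the Western.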